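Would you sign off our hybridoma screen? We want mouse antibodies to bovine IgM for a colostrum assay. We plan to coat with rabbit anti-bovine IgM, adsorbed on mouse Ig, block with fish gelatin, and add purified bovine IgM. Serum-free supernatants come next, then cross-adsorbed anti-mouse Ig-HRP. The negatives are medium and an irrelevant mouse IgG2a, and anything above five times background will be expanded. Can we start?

One thing to examine is that the bottom layer is an antiserum against a protein that your cultures also make, in their own species' form. Such a serum can take hold of either form. The word "adsorbed" promises only that it has lost the antibodies which the adsorbent could remove.

Mouse Ig offers plenty of γ chain and little μ, so your rabbit coat might collect mouse IgM straight from the supernatants. Neither negative contains any, so both would look perfect while you expanded useless clones.

Sera against human IgM can behave this way after the same adsorption, probably owing to μ epitopes conserved between species, and a strong anti-mouse Ig signal may then mean only that a clone secretes IgM. Whether your anti-bovine lot does so needs a pilot plate. Test irrelevant mouse IgM at a typical supernatant concentration on complete wells, wells without antigen, and wells with block alone. Colour in the first two only would indicate direct capture.

For the screen itself, add duplicate plates with protein G-HRP, which does not detect mouse IgM. Order the capture antibody as F(ab')2 for these, because protein G binds intact rabbit IgG, and check that antigen alone stays blank. Keep the original plates for weak IgG hits, isotype the positives, and expand the IgG wells whose signal requires bovine IgM.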